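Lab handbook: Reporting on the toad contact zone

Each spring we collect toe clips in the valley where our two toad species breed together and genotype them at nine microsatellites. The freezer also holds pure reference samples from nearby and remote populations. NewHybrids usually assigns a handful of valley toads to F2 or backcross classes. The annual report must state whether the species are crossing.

1. Label these toads putative hybrids. With so few loci, shared allele lengths can make roughly a tenth of pure animals look hybrid.
2. Simulate pure toads from the references and analyze them with identical settings, because that rough rate rests on little evidence.
3. Multiply the fraction miscalled by your sample size. Only a count clearly above this suggests crossing.
4. Rerun on subsets, without references, and in Structure (K = 2). Calls that change remain unresolved, since either program can err.
5. Confirm candidates with thousands of SNPs, because even high posterior probabilities cannot exclude chance sharing.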